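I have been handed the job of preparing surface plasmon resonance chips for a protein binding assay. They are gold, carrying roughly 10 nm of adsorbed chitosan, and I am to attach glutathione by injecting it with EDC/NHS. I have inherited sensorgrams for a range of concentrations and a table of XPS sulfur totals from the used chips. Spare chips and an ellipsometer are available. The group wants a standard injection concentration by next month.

What would a high sulfur total tell me? Nothing anchors this chitosan covalently, and a thiol in excess may replace it on the gold, in a flow cell just as in a dish. The resonance shift only reports the net of material gained and lost. Above all, I need independent evidence that the film is still there.

First, I will repeat the series over about 0.4–20 mg/mL, adding chips that see buffer alone, EDC/NHS alone and glutathione alone. Glutathione is acidic and acid dissolves chitosan, so each finished mixture must be near pH 6.5.

Next, I will dry the chips and measure thickness. Anything thinner than the buffer chip has lost film. Being thinner than just the EDC/NHS chip could simply mean fewer adducts.

Then I need XPS with Au 4f counted. I expect a few tenths of a percent gold through a sound film, though my buffer chip sets the baseline. More gold on a thinner chip means detachment. I will also resolve S 2p into thiolate on gold at about 162 eV, thiol or disulfide at about 164 eV, and oxidized sulfur or leftover MES at 168–169 eV.

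Now I can drop every concentration with film loss or thiolate. I must not wait for the 162 eV peak, because thickness and gold give the earlier warning. Nor will I calculate substitution for those chips.

For the rest, I will plot total sulfur times its 164 eV share and take the first concentration on the plateau. The glutathione-only chip will help show how much is merely adsorbed. Extra nitrogen proves nothing, as the activators supply it too.

Finally, I will leave the chosen coating in running buffer under assay conditions and remeasure thickness and sulfur. The evidence for displacement is indirect, and my threshold could differ from that of other thiols, so I will confirm it on fresh chips.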